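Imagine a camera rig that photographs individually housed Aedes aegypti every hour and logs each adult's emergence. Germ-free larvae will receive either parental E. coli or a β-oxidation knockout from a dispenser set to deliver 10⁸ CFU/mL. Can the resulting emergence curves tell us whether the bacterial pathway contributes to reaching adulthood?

Each curve's plateau records how many larvae one strain supports from one starting density. At the dispenser's setting, β-oxidation knockouts reach the parent's plateau, while from sparse inocula they finish lower. Frequent imaging cannot recover a difference in yield that the dose has erased.

It follows that both strains need a low dose too. Try 10³ CFU/mL, verify it by plating, and raise it unless the parent reliably supports development. Poor growth or colonization could also lower a plateau, so count CFU in water and larvae. Run both doses with axenic controls before ruling on the pathway.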